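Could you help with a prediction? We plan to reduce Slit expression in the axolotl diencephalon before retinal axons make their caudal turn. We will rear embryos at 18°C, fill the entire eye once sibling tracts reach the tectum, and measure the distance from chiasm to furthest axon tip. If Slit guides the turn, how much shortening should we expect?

Your measure needs only a few successes among many attempts, and anything so easily satisfied can conceal a large loss. Similarly, tumour cell medium stripped of most of one signal can still stimulate vessel cells fully, probably because what remains is enough.

Your leading axons could likewise preserve the full distance, so you may see no shortening and wrongly acquit Slit.

In Xenopus, losing cues often halts many axons at the turn while the rest carry on to the target. That is only a suspicion for axolotl, so test it. On coded lateral images, divide the widest span beyond the turn by the width at the turn, even where the tectum is innervated. Provided control tracts are unbranched there, partial stalling should lower this ratio and leave tips clustered at the turn.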